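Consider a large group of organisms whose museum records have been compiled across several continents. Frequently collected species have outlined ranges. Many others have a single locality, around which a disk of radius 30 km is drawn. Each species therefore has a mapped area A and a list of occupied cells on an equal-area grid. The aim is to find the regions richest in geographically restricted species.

Start with a species whose true range has area T. Ideally, it contributes 1/T throughout that range. If collectors encounter it only once, its mapped area becomes π × 30² ≈ 2,827 km², whatever T may be. Weighting by 1/A then squeezes its whole contribution into one disk. For T = 100,000 km², the local weight is 35 times too high. One expedition can collect many such species, so its campsite becomes a hotspot.

We therefore want a weight that barely changes among small, untrustworthy areas but approaches 1/A for large ones. The form **w = 1/(A + c)** does both.

The size of c matters most. The disk species outweighs a fully mapped species of 100,000 km² by

R = (100,000 + c)/(2,827 + c).

With c equal to one disk, R is still about 18. It becomes modest only when c approaches the ranges that poorly known species might really have. At **c = 60,000 km²**, roughly twenty disks, R is 2.5, yet the disk species retains a 17-fold advantage over one covering a million km².

This argument supplies only a scale. The exact value is unvalidated, and regional studies or poor dispersers may need less. To tune it, keep all species, sum their weights per cell and mark the top 10% of land area for c = 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km². As c grows, weights equalize and the map tends toward richness. Hence choose the smallest value that largely removes isolated disks while preserving small, documented centers, and report which centers change.

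Finally, reweighting cannot supply uncollected species, so compare the map with smoothed record density. Fit a spatially cross-validated random forest of log rarity on density, climate, elevation, realm and rarity in better-known groups. Predict at maximum density everywhere, note which centers disappear, and treat new ones as places to survey.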